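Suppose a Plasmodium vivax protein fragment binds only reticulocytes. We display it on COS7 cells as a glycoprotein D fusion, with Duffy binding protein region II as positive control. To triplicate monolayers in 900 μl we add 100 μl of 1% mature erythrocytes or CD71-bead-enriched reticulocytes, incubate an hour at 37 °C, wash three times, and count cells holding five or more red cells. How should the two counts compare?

Let's ask what reaches the monolayer besides red cells. The reticulocytes may still carry anti-CD71 beads, and CD71 is the transferrin receptor, which one vivax ligand, RBP2b, uses. Masking could reduce binding, but our fragment would have to use that receptor and the beads would have to block most of its sites. Nothing identifies it as that ligand, and CD71 is abundant enough that ordinary bead labelling should leave plenty free.

Could we get false rosettes instead? Young reticulocytes are somewhat sticky, and leftover antibody might clump them or recognise the monkey cells' own CD71. That would have to hold five red cells on one COS7 cell through three washes, so we expect only modest background. Cells displaying glycoprotein D alone would measure it.

Nor should we run short of cells. A final 0.1% suspension supplies roughly ten million per well, ample for either preparation, and mature blood's few residual reticulocytes will rarely gather five to a cell.

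So we should count many more rosettes with enriched reticulocytes, while mature erythrocytes stay at or near background. Provided the donor is Duffy-positive, region II should form rosettes with both, probably more with reticulocytes, confirming that the mature cells are capable of binding.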